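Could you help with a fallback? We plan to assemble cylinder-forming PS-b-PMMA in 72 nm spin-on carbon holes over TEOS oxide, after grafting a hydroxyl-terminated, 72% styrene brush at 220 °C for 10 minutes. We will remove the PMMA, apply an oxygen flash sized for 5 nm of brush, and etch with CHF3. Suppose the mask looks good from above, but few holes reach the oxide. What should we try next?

I would start by questioning the assumption that coating two different materials in one step gives them the same surface. They can come out with opposite preferences. When the bottom of a cavity then favors one half of a two-part chain, that half spreads across it, and the other half has to sit on top, where it can cut off the domain above.

Your walls are likely to favor PS and your floor PMMA. Sparser grafting on the oxide may be why, though that is unmeasured. The flash would then barely dent the polymer under each opening, and you might spend weeks adjusting a sound CHF3 recipe.

The thing to look for is a PS plug, tens of nanometers thick, resting on the floor's own PMMA layer. It forms despite the styrene-rich brush, and acetic acid won't dissolve it. Section a sample for TEM straight after PMMA removal and measure all the polymer between the opening and the oxide. Divide that by the in-hole rate of a directional oxygen plasma, add overetch, and confirm that the mask can afford the loss. Run this in place of the flash, follow with CHF3, and strip the mask to check opening and diameter in the oxide itself.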